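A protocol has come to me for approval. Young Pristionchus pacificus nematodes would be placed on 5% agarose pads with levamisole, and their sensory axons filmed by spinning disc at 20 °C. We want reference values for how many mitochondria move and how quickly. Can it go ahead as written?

No animal here is observed without an added compound. If that compound touches the process, replicates can agree perfectly and all be wrong. Electrophysiologists can undercount connections in rat brain slices despite stable recordings, possibly because solution escaping from their pipettes suppresses transmission beforehand.

Our mounting fluid could similarly turn reference values into treated ones. In C. elegans touch neurons, 3 mM levamisole about doubles the moving fraction while slowing anterograde travel. I suspect an overcount and a low speed here, but this is another species.

I'll request a pilot first, with about 15 stage-matched worms each under a drug-free membrane, levamisole, or both, at constant device pressure. Adding drug within the device should expose any shift in either measure. If one appears, we'll use only drug-free recordings for the reference.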